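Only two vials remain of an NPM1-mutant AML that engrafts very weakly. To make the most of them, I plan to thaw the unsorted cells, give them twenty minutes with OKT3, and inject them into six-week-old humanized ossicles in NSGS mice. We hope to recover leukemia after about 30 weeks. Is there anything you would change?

Injecting the ossicle seems economical, but T cells can survive OKT3 there and cause graft-versus-host disease before weak AML takes hold. Inject intravenously instead, which seeds ossicles about as well without irradiation. Use 1 µg OKT3 per million cells for 15–30 minutes, skip the wash, and give 0.4–1.0 million cells per mouse. Reserve local injection for physically T-cell-depleted cells. Evidence is sparse and laboratories disagree, so check your own mice for human CD3 in blood monthly and for leukemia in the ossicles at harvest.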